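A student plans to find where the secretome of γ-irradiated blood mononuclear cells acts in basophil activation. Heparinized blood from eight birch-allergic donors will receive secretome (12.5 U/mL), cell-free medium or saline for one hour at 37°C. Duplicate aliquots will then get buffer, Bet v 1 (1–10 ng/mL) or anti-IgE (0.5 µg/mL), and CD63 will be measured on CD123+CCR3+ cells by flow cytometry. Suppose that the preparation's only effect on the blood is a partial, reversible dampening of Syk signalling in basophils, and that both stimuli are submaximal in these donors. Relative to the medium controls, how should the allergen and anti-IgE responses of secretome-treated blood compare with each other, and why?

Bet v 1 cross-links birch-specific IgE, whereas anti-IgE cross-links IgE of any specificity, but both signal through FcεRI and then Syk to bring CD63 to the surface. The doses are roughly 0.06–0.6 nM allergen and 3 nM antibody. Plasma IgE, often around a nanomolar, will take up some antibody, but equally across treatments. Since both responses are submaximal, neither should have enough spare signal to hide partial inhibition.

I would consider whether a reversible effect could fade before measurement. Degranulation takes minutes, and you describe no wash, so the secretome remains present throughout. Adding stimulus dilutes it somewhat, but equally for both stimuli if volumes match. Dead basophils could also mimic inhibition, but halving a response would require roughly half the gated cells to be dead. That is unlikely after one hour in whole blood, and is excluded if dampening Syk is the only effect.

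You should therefore see both responses fall relative to medium, with buffer controls remaining near baseline. The percentage reductions need not be identical, because the stimuli may sit at different points on their dose-response curves. Shared inhibition is what an action on their common pathway predicts, although it would not by itself single out Syk.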